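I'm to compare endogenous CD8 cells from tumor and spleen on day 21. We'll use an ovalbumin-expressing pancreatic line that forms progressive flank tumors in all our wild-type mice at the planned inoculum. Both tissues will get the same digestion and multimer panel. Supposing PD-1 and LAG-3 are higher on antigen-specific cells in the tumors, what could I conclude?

I'd be sampling a response late, after it has had weeks to destroy its own target. That can leave only unrepresentative survivors. With strongly antigenic grafts, early CD8 attack can shrink a cohort, which is why some get one 200 µg dose of anti-CD8 at inoculation and three weeks to recover.

But survivor bias requires grafts to drop out, and this line grows in every recipient at our dose. Depletion would have no missing tumors to rescue.

I could conclude that antigen-specific cells express more of these exhaustion markers in the tumor than in the spleen, though markers alone wouldn't establish lost function. I'll implant as usual, leave immunity untouched and analyze the two tissues as pairs within each mouse.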